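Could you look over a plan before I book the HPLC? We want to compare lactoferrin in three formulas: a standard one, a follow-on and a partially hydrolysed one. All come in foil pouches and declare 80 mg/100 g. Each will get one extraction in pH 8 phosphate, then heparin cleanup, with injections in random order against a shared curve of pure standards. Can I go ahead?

Your comparison assumes that treating different materials identically recovers the same share from each. Yet what surrounds an analyte affects both how much dissolves and how much a cleanup column catches. Pure standards experience none of this, so unequal losses look like unequal contents.

The hydrolysed formula is the one I would watch. Plain phosphate often recovers 90% or more from dairy foods, but results for that type are mixed: nearly everything in some hands, about half in others, and nobody has tested why. You could rank it last when all three contain the same amount.

Measure spike recovery separately in each formula first, beginning with two extractions in warm phosphate. Wherever it falls short of 90%, change to phosphate at pH 6.0 with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Include all four, and don't keep your old pH, at which this mixture recovers less. Below 100 mg/100 g, two or three extractions are still worth considering. The recipe has only one lab behind it, so confirm it with new spikes before comparing products.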